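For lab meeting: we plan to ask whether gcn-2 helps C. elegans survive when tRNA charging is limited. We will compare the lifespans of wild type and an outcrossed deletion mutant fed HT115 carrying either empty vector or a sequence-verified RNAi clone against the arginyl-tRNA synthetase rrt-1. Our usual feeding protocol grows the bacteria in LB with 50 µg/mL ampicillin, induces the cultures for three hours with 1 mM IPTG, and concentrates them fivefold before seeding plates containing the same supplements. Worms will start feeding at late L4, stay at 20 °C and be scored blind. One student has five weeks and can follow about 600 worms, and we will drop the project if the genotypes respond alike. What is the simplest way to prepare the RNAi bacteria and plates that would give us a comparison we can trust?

Your usual preparation should produce knockdown. The clone is verified, IPTG is present in both culture and plates, and starting at late L4 avoids larval arrest. The harder question is whether one untested strength of RNAi can justify dropping the project.

GCN-2 responds to limited charging by restraining translation and inducing stress responses. That could help during a partial shortage, but it cannot replace an essential synthetase. Full-strength RNAi therefore risks overwhelming both genotypes alike. Simply weakening it carries the opposite risk, because existing enzyme may persist in adults and leave little stress to respond to. Nothing stated tells us which applies.

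Can you afford two strengths? Four groups allow 600/4 = 150 worms each, and six allow 600/6 = 100. Assuming 20% censoring and a lifespan standard deviation of four days, the standard error of the between-genotype difference in RNAi effect rises from 2 × 4/√120 = 0.73 days to 2 × 4/√80 = 0.89 days. That ratio, 0.89/0.73 or about 1.2, holds whatever the true spread, so the cost is modest. With lifespans running three to four weeks, a pilot followed by a full experiment will not fit into five, so the strengths must run together.

Lowering IPTG would require separate plates, and leaky expression makes it an uncertain way to set the dose. Mixing cultures is simpler and keeps the food and plates matched.

I would therefore keep your growth, induction and plate recipe. Match the induced cultures by optical density, prepare empty vector, undiluted rrt-1 and one part rrt-1 to three parts empty vector, then concentrate each fivefold and seed. Run both genotypes on all three, with 100 worms per group across several plates. Use freshly prepared plates throughout, and check rrt-1 knockdown by qPCR in spare worms of both genotypes, with primers outside the RNAi insert.

If gcn-2 is protective, I expect the mutant to fare worse relative to its own control at one or both strengths. I am moderately confident this would detect a difference of about three days. Similar responses at both strengths, with knockdown confirmed, would be reasonable grounds to stop.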